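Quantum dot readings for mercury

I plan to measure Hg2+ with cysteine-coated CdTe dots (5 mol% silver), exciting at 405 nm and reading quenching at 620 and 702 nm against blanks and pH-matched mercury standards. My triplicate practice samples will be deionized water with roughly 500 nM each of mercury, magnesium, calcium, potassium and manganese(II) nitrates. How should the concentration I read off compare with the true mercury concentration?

The mercury begins as dissolved nitrate at 500 nM, or about 100 µg/L. In deionized water it largely hydrolyses near neutral pH, but it remains soluble and readily available to thiols. There is no appreciable sulfide, organic matter or halide to hold it back. Some could be left on container walls or lost after reduction, which can matter during prolonged unacidified storage. For fresh solutions handled like the standards, the difference should be small.

On reaching the dots, mercury binds cysteine sulfur and surface telluride and can displace cadmium, creating sites that quench emission. The other metals could in principle bind the coating and either imitate or obstruct this process. However, potassium binds very weakly, while magnesium and calcium prefer the carboxylate groups and generally need far higher concentrations to aggregate the dots. Manganese(II) is the most credible additional quencher, but its affinity for sulfur and telluride is many orders of magnitude below mercury's. A 10% error would require these ions together to quench about a tenth as strongly as mercury, which is unlikely at 500 nM each. Copper or dissolved silver would be a more serious concern, but neither is added, and the silver dopant is the same in samples and standards.

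Finally, quenching is converted to concentration. The salts contribute only a few micromolar of ionic strength and absorb negligibly at 405, 620 and 702 nm. Any mercury captured by free cysteine is captured equally in the standards, and pH is matched. The two emission wavelengths may respond with different slopes, so each needs its own calibration.

The reading should therefore be close to the true mercury concentration, about 500 nM within ordinary calibration error at both wavelengths, provided it falls within the working range and dilution and incubation time match the standards.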